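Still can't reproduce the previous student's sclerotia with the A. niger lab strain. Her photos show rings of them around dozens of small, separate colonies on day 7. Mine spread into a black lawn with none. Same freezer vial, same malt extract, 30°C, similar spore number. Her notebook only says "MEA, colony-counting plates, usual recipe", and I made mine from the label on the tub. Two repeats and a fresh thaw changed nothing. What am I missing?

My best bet is that her "usual recipe" included Triton X-100. Aspergillus labs routinely add it to counting plates to keep colonies compact, and it wouldn't be on the tub label. On malt extract agar it also induces sclerotia around the colonies within a week, even though the lab strain normally makes essentially none. That would explain both her rings and why her colonies were still small and separate on day 7, when A. niger on plain MEA has run together.

Ask her or whoever poured the plates, and look for a shared media book or a Triton stock on the shelf. Meanwhile, pour MEA with 0, 0.05, 0.1, 0.5 and 1% Triton X-100 (v/v). She may have used as little as 0.05%, but 1%, or 10 mL per litre, is the best bet for plenty of sclerotia. Add it from a sterile 10% stock to agar cooled to about 55°C, allowing for the added volume, and swirl gently. Spread about 50 spores per plate in triplicate, and add a few plain plates with only three to five spores. Incubate at 30°C in the dark, unsealed, and inspect the colony margins on days 7 and 14.

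Sclerotia only with Triton would settle it, while sclerotia on the sparse plain plates would point to spacing. If you get compact colonies without sclerotia, or colonies unlike hers, try these in order:

- Her base recipe may have differed. MEA can mean 30 g malt extract and 5 g mycological peptone per litre, or 20 g malt extract, 20 g glucose and 1 g peptone, so compare those with your version.
- She may have used another colony restrictor. Pink agar in her photos suggests rose bengal, usually 25 to 50 mg/L. Otherwise, try dichloran at 2 mg/L.
- Her incubation may have differed. Light and tight sealing can both suppress sclerotia, so ask about her incubator, and try a set at 25°C.

If you simply need sclerotia, Triton also works in potato dextrose, oatmeal and Czapek yeast agars, but not in Aspergillus minimal or complete medium. Czapek yeast autolysate agar with a few autoclaved raisins, kept dark at 25°C, works for some reluctant strains. I wouldn't thaw any more vials. Before calling a plate negative, rinse it with 0.05% Tween 80 in the cabinet, since pale sclerotia hide easily under black conidia.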